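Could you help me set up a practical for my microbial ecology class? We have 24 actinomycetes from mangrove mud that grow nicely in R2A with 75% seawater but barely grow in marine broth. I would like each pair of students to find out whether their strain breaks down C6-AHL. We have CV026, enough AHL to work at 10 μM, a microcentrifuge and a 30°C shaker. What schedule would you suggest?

The customary design adds AHL directly to the cultures, but seawater R2A can cancel the CV026 response even without cells. Your whole class could then report degraders that are inactive. Use R2A to grow the strains and phosphate-buffered saline (PBS) to test them.

Beforehand, incubate 10 μM C6-AHL for 24 hours in sterile PBS and in your sterile R2A, then plate both. PBS must give a strong halo. You can skip the transfer only if R2A does too.

On day one, have students pellet 0.5 mL of well-grown culture at 7,000 × g for 5 minutes. They should remove all medium, wash once and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake overnight at 30°C, including cell-free PBS with and without AHL.

On day two, confirm a pH below 7.5 and load equal supernatant volumes into CV026 plates.

On day three, score halo loss only against a clearly purple incubated control. Positives remain candidates until chemically confirmed, and negatives may reflect salt requirements or discarded secreted enzymes.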